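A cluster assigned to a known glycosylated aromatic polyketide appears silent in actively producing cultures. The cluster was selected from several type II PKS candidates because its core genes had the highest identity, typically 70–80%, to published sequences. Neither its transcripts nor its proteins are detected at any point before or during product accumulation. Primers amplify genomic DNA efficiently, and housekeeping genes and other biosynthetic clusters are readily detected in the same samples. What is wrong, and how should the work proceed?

The compound has almost certainly been assigned to the wrong cluster. Product is accumulating, the sampling covers the relevant period, and two independent methods with working controls find no expression. Type II PKS core genes are conserved across pathways with different products, so 70 to 80% identity only shortlists candidates. The real producer can score lower on every core gene and lack database hits to related compounds.

Return to the other candidates and use the existing RNA and protein samples to find which are expressed just before and during production. Rank those by how well the whole cluster fits the molecule, including chain length factor phylogeny, cyclases, oxygenases and especially glycosyltransferases and sugar biosynthesis genes, located by genome-wide tblastn with characterised enzymes. If a weaker match holds the distinctive sugar genes and a complete minimal PKS, provisionally assign it the whole molecule, backbone included. Invoke genes elsewhere only if a required function is missing or experiments demand it.

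This clue does not hold everywhere, so test it. Delete or disrupt the ketosynthase of the best candidate, confirm loss of the product by LC-MS, and restore it by complementation. CRISPR interference can screen several candidates quickly, while heterologous expression, which may need an added activator, is the better route if the strain is hard to manipulate.

If no expressed candidate fits, check whether the assembly has split or missed the real cluster, and resequence with long reads if it is fragmented. Search the proteomics data again against the new assembly, since proteins absent from the database would have been missed. Also confirm the product's identity with an authentic standard or NMR. Activating the original cluster is worthwhile only as a separate discovery project.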